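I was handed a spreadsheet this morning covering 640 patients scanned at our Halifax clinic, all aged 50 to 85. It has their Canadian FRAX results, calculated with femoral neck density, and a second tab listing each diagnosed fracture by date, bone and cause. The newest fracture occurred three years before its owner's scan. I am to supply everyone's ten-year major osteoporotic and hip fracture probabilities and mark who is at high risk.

I could just sort the FRAX columns, but their prior fracture input is only yes or no. That understates risk for people with vertebral or repeated fractures, even old ones. I need the second tab.

I'll collapse repeat visits into distinct low-trauma fractures and drop skull, neck, hand, ankle and foot entries. Silent vertebral findings on imaging won't trigger a correction, since none is established for them. Then I'll verify that everyone with a qualifying fracture was entered as "yes".

Anyone with at least two gets major risk × 1.3 and hip risk × 1.7, whether or not the spine is involved. Someone whose only fracture is clinical vertebral gets major risk × 1.3 alone. Everyone else stays put, including those with one hip fracture, whose risk may already be reflected in age and density.

Only then do I flag at 20% major or 3% hip. A lone vertebral case at 18% becomes 23.4% and changes category.

These factors are only internally validated, largely in women, so I'll keep the raw columns and show whose flag depends on them.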